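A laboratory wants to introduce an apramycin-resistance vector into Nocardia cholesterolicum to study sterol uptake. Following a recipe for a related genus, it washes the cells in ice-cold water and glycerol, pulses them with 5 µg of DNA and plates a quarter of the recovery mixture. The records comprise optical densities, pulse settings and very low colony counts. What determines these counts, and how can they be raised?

Let N cells enter the cuvette. Suppose a fraction a is accessible to DNA, and each accessible cell has probability p of becoming a surviving transformant. Plating a fraction f gives roughly C = N × a × p × f colonies. With D micrograms of DNA, efficiency is therefore

E = C/(D × f) = N × a × p/D.

Here, E = C/1.25. Tuning the pulse mainly addresses p. However, cold washing can aggregate this organism, which probably lowers a by burying cells. Even an ideal pulse cannot transform cells that DNA never reaches.

The first change should thus favor dispersion. Harvest without icing, wash three times in room-temperature water and once in room-temperature 10% glycerol, and ice only the final suspension, using it immediately.

To isolate the effect of washing, hold the other terms steady. Divide a culture between cold and room-temperature washes, then equalize density, final chilling, DNA and pulse. Compare E and microscopic clumping, repeating with fresh cultures. This check matters because the evidence is limited to one strain, and shielding remains an unproven explanation.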